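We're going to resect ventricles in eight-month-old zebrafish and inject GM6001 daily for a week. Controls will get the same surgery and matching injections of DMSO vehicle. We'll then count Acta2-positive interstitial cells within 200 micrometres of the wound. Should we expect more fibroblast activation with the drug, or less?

Solvent and injection stress would be most people's worry, but your matched controls cover both. What stands out is that you're equating a stain with a cell type on the strength of work in mammals. Specificity often fails to travel, because untested lineages can use the same gene. Worm researchers meet this with rab-3, a neuronal promoter whose transgenes can turn on in the gut of older animals.

Your count should rise with GM6001, but those additional cells lack a col1a2 fibroblast reporter, so you'd be crediting the wrong population. As it happens, your controls will also activate fibroblasts without detectably raising acta2.

This count therefore can't answer your question, and writing "myofibroblast-like" won't rescue it. Use a col1a2 reporter, plus fli1a to rule out endocardium. Compare fibroblast numbers and their postnb and fn1a/b expression on days three and seven, including uninjured hearts. If you only have the stain, report "interstitial Acta2-positive cells of undetermined identity".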